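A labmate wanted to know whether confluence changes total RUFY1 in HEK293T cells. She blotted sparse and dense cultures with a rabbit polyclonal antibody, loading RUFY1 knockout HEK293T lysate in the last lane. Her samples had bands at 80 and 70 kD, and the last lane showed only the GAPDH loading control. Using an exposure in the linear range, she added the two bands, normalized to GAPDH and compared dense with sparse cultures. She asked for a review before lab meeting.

Read the knockout lane first, because it decides which bands belong in the sum. Both are missing there, while GAPDH shows that lysate was loaded and transferred. Both therefore depend on RUFY1 with this antibody in these cells, and she was right to add them.

Adding goes wrong when an unrelated protein sits at an isoform's position. That happens with Santa Cruz sc-398740 in HeLa, where the 70 kD band persists after knockdown and would pull fold changes toward one. With that reagent, one measures only the 80 kD band and calls it long-isoform RUFY1. Her blot has no such persistent band. Dropping the lower one would discard about half the real signal, since HEK293T cells express the two isoforms in similar amounts.

Her calculation can stay as it is. For each lane, she should take (S₈₀ + S₇₀) / S_GAPDH, where S is background-subtracted intensity, and divide by the mean of the sparse cultures on that blot. She can present the result as the fold change in total RUFY1.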